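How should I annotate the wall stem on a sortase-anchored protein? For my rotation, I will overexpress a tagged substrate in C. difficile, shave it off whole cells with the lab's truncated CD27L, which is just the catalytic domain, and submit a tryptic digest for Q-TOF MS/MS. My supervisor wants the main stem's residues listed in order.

Search with and without L-Ala, because these stems begin at D-Glu. The main one has Ala last but adds 372.164 Da, just like an untrimmed tripeptide, so you must fragment it.

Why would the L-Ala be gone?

Nobody knows. CD27L, though presumed an amidase, might cut after it, or the cells' hydrolases might trim the products. Either way, use ions your protein cannot explain. List Glu first if Glu leaves (129.043 Da) while Ala stays and an 89.05 Da loss also appears. List L-Ala first only for losses of 71.037 or 200.080 Da instead. Otherwise, give composition alone.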